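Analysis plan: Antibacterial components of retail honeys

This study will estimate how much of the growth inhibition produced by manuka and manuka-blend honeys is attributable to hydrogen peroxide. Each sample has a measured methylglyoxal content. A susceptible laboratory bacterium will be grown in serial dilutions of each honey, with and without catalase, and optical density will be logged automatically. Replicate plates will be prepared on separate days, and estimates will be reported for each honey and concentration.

Because catalase can relieve methylglyoxal inhibition too, uncorrected rescue could exaggerate peroxide's role. Every sample will therefore have a methylglyoxal-matched artificial honey, tested with and without enzyme. Our outcome will be growth delay over 24 hours, relative to broth with the same catalase treatment, since final density misses prolonged lag.

We will claim a peroxide contribution only where catalase shortens the honey's delay more than its control's, beyond replicate error. Shares will be reported both before and after deducting the control's rescue. This deduction is unvalidated, so direct peroxide assays will accompany it.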